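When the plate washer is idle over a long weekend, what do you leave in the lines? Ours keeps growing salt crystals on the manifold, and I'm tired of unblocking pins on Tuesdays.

Leave deionised water in them. The crystals are wash buffer drying in the pins, so it needs flushing out before you go.

1. Swap the buffer for a bottle of fresh deionised water and prime three or four times, or about 200 to 300 mL, through every line you've used.
2. Run a wash on an old plate, so the aspiration pins get rinsed too.
3. If your washer has a soak or overnight setting, park the pins in the trough with enough water to last the weekend. Otherwise, just leave it rinsed.
4. On Tuesday, flush with fresh water, prime with buffer and check that a spare plate fills and empties evenly.

To clear the existing deposits, soak the manifold in warm water, use the supplied cleaning wire and flush well. A quick water rinse at the end of each day should stop them returning. If crystals still form in one spot, look for a leaking seal or dripping valve.

For breaks longer than a week or so, rinse with water and then prime with air to store it dry, since standing water grows biofilm. You can use 20% ethanol instead if the manual allows it, but always flush with water first, because alcohol can precipitate buffer salts.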